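Dear student,

Lung cultures grown in air are meant to reveal how readily inhaled particles cross a cell barrier. Each line, however, builds its own depth of surface liquid, and a shallow layer possibly gives particles a head start. The cells may then be credited with an advantage that belongs to their circumstances, as can happen whenever a readout has several inputs.

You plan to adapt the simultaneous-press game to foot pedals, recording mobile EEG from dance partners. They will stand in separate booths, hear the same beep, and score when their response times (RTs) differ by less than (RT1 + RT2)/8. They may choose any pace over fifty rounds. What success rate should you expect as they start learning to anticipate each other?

Your readout also offers a head start unrelated to the talent under study, and those who have it will look accomplished. Your shallow layer is the narrow spread of immediate reactions. Two dancers who just stamp at the beep could win often from the outset, and you might announce instant rapport.

I can't give you a percentage. Racing can win without coordination in button games, but labs' results are mixed, and feet may behave differently. Find out by asking some pilot pairs to race and others to coordinate.

Build in a smooth penalty for haste as well. For RTs below 1.6 s, calculate A = (exp(RT) − 1)/2.5, and otherwise keep A = RT. Compare the raw gap with (A1 + A2)/8, tightening the fast end if racers still keep up. Let the dancers know that quick responses make the task harder, while revealing neither the calculation nor where it switches.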